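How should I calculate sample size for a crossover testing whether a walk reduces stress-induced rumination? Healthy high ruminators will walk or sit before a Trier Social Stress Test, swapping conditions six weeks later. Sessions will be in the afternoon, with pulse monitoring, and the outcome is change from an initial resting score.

Your calculation depends on an effect surviving repeated exposure, and effects often wane. Engineered gene silencing in the microbe Schizochytrium weakens as cultures age, possibly for lack of amplification, so early values overpredict later ones. Borrowing a first-visit effect for your second visit would similarly leave you underpowered.

Reliable increases over initial rest can plunge from around 40% to 2%, even with pulse and distress still rising. Simulate zero and negative second-visit changes, and preferably power for parallel groups tested once. If you keep the crossover, a third may finish reliably below baseline on return, but scores can decline before the stressor. Add a rating right before it, and inspect both baselines at each visit before deciding that the response disappeared.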